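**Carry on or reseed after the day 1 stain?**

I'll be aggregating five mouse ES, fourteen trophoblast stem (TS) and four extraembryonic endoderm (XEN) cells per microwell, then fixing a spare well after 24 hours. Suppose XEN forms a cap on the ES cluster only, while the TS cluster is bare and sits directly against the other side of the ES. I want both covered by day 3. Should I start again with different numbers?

**Best answer:** Carry on. The arrangement to worry about arises when too much XEN wraps all the way around ES and cuts TS off. Labs get differing results on that, so it is worth checking the boundary in your own stain. In the case you describe, TS sits directly against ES, which means it hasn't been excluded. A cap confined to ES is normal on day 1, and XEN generally spreads across TS afterwards. Keep your numbers, culture the remaining wells as usual, and score contact and coverage on day 3.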